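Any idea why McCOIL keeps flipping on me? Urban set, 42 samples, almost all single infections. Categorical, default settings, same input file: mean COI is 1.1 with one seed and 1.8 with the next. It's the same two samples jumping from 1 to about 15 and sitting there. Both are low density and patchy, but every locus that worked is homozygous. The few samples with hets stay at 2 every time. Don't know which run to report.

The default maxCOI is probably too generous here. At low transmission, it can let patchy, fully homozygous samples take very high values. The mechanism is uncertain, but yours may be stuck at the starting COI, since M0 defaults to 15. Two jumps of 14 across 42 samples explain your whole gap, so 1.1 is the credible figure, but confirm it first.

1. Check that failed loci are coded -1.
2. Set M0 to 2 and maxCOI to the highest COI independent local genotyping supports, perhaps 4 or 5. Run 50,000 iterations with 10,000 burn-in across three or four seeds. Check that both samples' traces settle at 1.
3. Compare a higher cap, adopting it only if samples hitting the lower one have hets supporting more clones.
4. If they still wander, apply a call-rate cutoff, say 80%, to all samples and rerun.

Report the converged result, cap and proportion polyclonal, with and without those two, since low density can hide a second clone.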